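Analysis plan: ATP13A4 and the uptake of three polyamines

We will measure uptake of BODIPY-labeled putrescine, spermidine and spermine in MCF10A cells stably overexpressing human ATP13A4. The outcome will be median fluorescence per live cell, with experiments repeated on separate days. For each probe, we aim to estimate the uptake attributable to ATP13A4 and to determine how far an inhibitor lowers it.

The designated inhibitor will be the spermidine analog MGBG. Benzyl viologen is excluded because a 90-minute pretreatment at 1 mM produces no detectable reduction in this model, notwithstanding its activity in MCF7 cells. An estimate based on it would put the ATP13A4 contribution near zero when the transporter actually multiplies uptake by ten or more.

Parental, wild-type and inactive D486N lines will each receive vehicle or 10 µM MGBG for 30 minutes before a 2-hour incubation with 1 µM probe.

For each probe and day, we will calculate the gap G = wild-type fluorescence − D486N fluorescence. Inhibition will be expressed as 1 − G(MGBG)/G(vehicle). Uptake remaining under MGBG will not be classed as independent of ATP13A4, since blockade cannot be assumed complete. An unchanged parental signal is expected and will not invalidate a run.

Viability will be recorded throughout. Incubations will not be extended, because MGBG inhibits polyamine synthesis and is more toxic to overexpressers over 24 hours. G(vehicle) will be reported as the primary estimate of ATP13A4-dependent uptake.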